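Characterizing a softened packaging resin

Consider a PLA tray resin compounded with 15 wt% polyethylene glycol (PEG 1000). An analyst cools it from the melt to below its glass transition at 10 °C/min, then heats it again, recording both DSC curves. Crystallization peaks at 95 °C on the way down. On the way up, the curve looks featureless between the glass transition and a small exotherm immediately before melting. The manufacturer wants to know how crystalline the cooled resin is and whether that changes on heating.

The result depends chiefly on which crystal form is assigned to each step. In neat PLA, these features would suggest α′. However, PEG permits α to form below 100 °C, and up to about ten percentage points of α′ can grow unnoticed during reheating, then convert to give the exotherm. Neither feature identifies the cooled crystals. Dividing by 81 J/g for α′ instead of 106 J/g for α would turn 30% crystallinity into 39%.

The enthalpies of fully crystalline PLA, in J/g with T in °C, are:

Δhα(T) = 45.7 + 0.74T − 0.0011T²

Δhα′(T) = 20.9 + 0.74T − 0.0011T²

1. Assign forms, preferably by diffraction after cooling and during reheating, when new α′ adds low-angle shoulders to the α reflections. Otherwise, state your assumptions. For roughly 10–17% PEG without a cold-crystallization peak, as here, assume α on cooling and α′ for reheating gains. At about 5% PEG or less, weak crystallization near 100 °C followed by distinct cold crystallization suggests α′ in both steps. Nucleated crystallization completed above 120 °C means α throughout.
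2. Convert both curves to specific heat, with the blend's liquid heat capacity as the baseline.
3. Integrate the excess from the melt to each temperature and divide by the actual PLA mass fraction to obtain H(T). PEG above 10% can exude, changing that fraction.
4. For this resin's cooling run, report the maximum of H(T)/Δhα(T). The apparent decline afterward is attributed to rigid amorphous material.
5. For reheating, fix that fraction, Xα, and add Xα′(T) = [H(T) − XαΔhα(T)]/Δhα′(T). Above the conversion exotherm, use H(T)/Δhα(T).
6. Confirm that cooling and heating values of H agree just above the glass transition. An exotherm far below the roughly 4 J/g expected of neat PLA with 35–40% α′ suggests less α′.

Direct evidence for low-temperature α is narrow, so check other compositions, grades, rates and plasticizers by diffraction. Name your enthalpy calibration, because others give higher crystallinities.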